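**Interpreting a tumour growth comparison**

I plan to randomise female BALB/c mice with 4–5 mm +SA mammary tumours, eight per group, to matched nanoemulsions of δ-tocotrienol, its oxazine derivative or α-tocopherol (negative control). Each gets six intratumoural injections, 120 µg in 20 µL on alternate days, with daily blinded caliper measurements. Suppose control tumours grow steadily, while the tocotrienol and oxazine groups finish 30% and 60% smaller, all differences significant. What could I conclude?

The injection volume is large for these tumours. A 4–5 mm sphere holds roughly 35–65 µL, so 20 µL is a substantial addition, and six injections could cause swelling, leakage or local damage. The control tumours may therefore grow somewhat differently from untouched ones.

To explain your result, however, that disturbance would have to differ between groups. Every mouse receives the same needle, volume and schedule with a matched emulsion, so those effects are present on both sides of each comparison. The controls also grow steadily, and any slowing caused by α-tocopherol would make the test compounds look less effective. It would have to stimulate growth markedly to create a false benefit, which there is little reason to expect. Nor could any shift in the control explain the difference between the two test compounds.

You could conclude that both δ-tocotrienol and its oxazine derivative inhibit +SA tumour growth relative to the α-tocopherol formulation, and that the derivative is more effective at this dose. Final tumour sizes are 70% and 40% of control, respectively, making the oxazine-treated tumours about 43% smaller than those given the parent compound. Randomisation, blinded measurement and the significant direct comparison support that ranking.

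Report the growth curves and final differences with confidence intervals, treating each mouse as one replicate, and describe the finding as local antitumour activity at 120 µg per injection.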